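Blotting purified plant peroxisomes is meant to show whether a protein gets in. I read that an HA-tagged protein can be barely detectable there while delivering plenty of RNA cargo, possibly because the tag hastens its destruction or export.

Similarly, the mouse abdominal macrophages with less surface CD36, a fat transporter, take up more fatty acid, perhaps using an internal stock. The mechanisms may differ, but neither snapshot measures flow.

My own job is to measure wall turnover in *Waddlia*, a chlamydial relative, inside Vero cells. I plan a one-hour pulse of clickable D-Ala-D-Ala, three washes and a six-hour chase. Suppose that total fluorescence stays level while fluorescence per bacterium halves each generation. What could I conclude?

My wall signal, like the peroxisome band, reflects both gain and loss, and like the surface stain it overlooks any reserve. I could claim only net retention, and calling the wall stable might badly understate turnover. *Chlamydia trachomatis* gives this very pattern by rebuilding with retained probe, despite excess unlabeled dipeptide. I can only suspect that of *Waddlia*.

I'll check that 125 µM MP265 reversibly prevents labeling, then chase with it or vehicle, sampling densely for the first hour and checking for lysis. Only persistence under a verified block would mean slow turnover. I'll also remove the drug from some wells at one hour and fix 30 and 60 minutes later, to see whether label returns without new probe.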